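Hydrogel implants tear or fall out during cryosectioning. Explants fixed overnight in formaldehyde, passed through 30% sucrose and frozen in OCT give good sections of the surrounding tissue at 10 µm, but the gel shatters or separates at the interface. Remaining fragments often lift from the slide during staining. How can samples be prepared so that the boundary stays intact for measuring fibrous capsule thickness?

The gel is probably shattering because ice forms inside it, while sucrose may shrink it away from the tissue. I'd infiltrate much longer with OCT and collect the sections on tape.

- Fix the implant with its surrounding tissue intact, then bisect it with a fresh razor. Soak in 50% OCT in PBS overnight, then neat OCT for 24 to 48 hours at 4 °C. Compare spare samples with and without sucrose, as many gels cut better without it.
- Freeze in isopentane chilled with dry ice to limit crystal growth.
- Start at 14 to 20 µm and around −20 °C with a new blade. Go warmer if the gel shatters and colder if it smears.
- Use Kawamoto film or CryoJane transfer to support the interface. Without tape, use charged or gelatin-coated slides, dry for at least an hour and stain flat with gentle washes.

If that fails, embed in glycol methacrylate and cut at 2 to 5 µm. It preserves the boundary well, although it limits immunostaining.

Your existing sections may still be usable, since capsule thickness can be measured from the edge of the void wherever the innermost cell layer is intact. Measure perpendicular to that edge at evenly spaced positions, and process all groups identically because shrinkage varies between methods.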